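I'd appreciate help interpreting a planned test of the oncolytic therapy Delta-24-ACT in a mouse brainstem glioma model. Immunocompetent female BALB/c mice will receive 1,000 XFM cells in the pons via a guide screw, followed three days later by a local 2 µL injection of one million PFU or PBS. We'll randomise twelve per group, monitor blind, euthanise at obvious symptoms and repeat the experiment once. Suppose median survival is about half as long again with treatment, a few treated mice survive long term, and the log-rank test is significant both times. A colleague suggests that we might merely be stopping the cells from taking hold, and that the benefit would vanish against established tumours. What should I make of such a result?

If I imagine this result later proving misleading despite clean controls, the step I return to is day three. PBS controls show that the cells form lethal tumours and that a second injection doesn't simply wash them away, but they cannot show what the virus encountered.

Could it have met cells that had not yet taken hold? Attachment and the worst implantation losses should occur within roughly the first day or two. For failed engraftment to explain the benefit, the surviving cells would need to remain precarious beyond that, whereas a line that kills from 1,000 cells is probably already dividing in the tissue. Most treated mice also still succumb, only later, which fits inhibition of an engrafted tumour. That pattern cannot exclude early killing of a few founder cells, especially in the long-term survivors, but simple prevention of take seems an unlikely explanation overall.

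The more reasonable concern is size. As a rough estimate, I would expect only thousands of cells at treatment, close to the injection track and unusually accessible. A larger tumour would be harder to reach and probably more immunosuppressive, and human adenovirus replicates poorly in mouse cells. The benefit could therefore shrink. For it to vanish, though, both local killing and the T-cell stimulation from the virus's 4-1BB ligand would have to become negligible, and the latter doesn't require every tumour cell to be infected.

I would read your result as a real, reproducible survival benefit against early, small brainstem tumours, and report the roughly 50% gain alongside the day-three timing. Your colleague's suggestion doesn't overturn that. Extending the claim to bulky disease would require a later-treatment group, with tumours confirmed by imaging or by histology in companion mice on the day of dosing.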